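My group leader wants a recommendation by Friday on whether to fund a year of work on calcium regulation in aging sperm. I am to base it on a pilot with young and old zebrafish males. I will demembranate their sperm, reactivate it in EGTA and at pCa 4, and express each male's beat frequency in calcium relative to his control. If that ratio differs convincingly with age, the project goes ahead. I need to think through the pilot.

My recommendation rests on a ratio that exists only if flagella beat in calcium, so the ATP concentration matters most. It is tempting to pick whatever gives the fastest controls. However, demembranated zebrafish sperm given more than 50 µM ATP beat faster in EGTA at the cost of fewer cells reactivating. The cost is steeper at pCa 4, where 150–200 µM can shut down beating entirely.

If both age groups stopped, I would have no ratios and might reject a worthwhile project. If a handful of cells kept going, I would be staking a year on that handful.

I will therefore split each male's preparation between EGTA and calcium at the same low ATP level. I will add ADP as well, since it reduces the scatter in EGTA frequency, which is my denominator. Beside each ratio I will list the fraction beating in both solutions, so we can see how much of the sample it represents.

Friday's recommendation will come from young and old samples all run at 50 µM ATP with 50 µM ADP.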